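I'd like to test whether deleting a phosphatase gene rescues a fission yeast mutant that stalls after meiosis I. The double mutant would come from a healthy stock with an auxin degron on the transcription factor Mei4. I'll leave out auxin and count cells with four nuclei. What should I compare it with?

Most people would use the original mutant, but that changes both deletion and tag. In budding yeast, an uninduced degron lowers Ndt80 roughly tenfold and rescues about half of spo13Δ cells while barely affecting wild type. Whether Mei4 behaves similarly needs testing.

Score single and double mutants, each tagged and untagged, and compare stage-matched, uninduced protein levels with an anti-Mei4 antibody. If the tagged single mutant is rescued, call the tag a suppressor. If the untagged double is rescued, credit the deletion. If only the tagged double is, report a joint effect.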